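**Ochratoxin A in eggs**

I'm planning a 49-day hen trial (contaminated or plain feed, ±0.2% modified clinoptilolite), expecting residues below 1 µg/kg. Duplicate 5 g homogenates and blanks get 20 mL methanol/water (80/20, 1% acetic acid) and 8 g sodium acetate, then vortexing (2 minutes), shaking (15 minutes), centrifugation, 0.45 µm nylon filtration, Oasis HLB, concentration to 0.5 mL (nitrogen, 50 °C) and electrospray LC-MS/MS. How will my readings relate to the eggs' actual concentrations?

At 1 µg/kg, my 5 g sample holds 5 ng of ochratoxin A, giving at most 10 ng/mL in the final extract. That is measurable, but lower residues leave little room for losses.

What actually reaches the cartridge? The egg adds roughly 4 mL of water, making the extract about two-thirds methanol, which won't salt out as acetonitrile would. Roughly 100 mmol of sodium acetate, if anhydrous, overwhelms 3.5 mmol of acetic acid, lifting the pH to around 6 or above and largely ionising the toxin's carboxyl group. Loaded directly, this is some 20 mL of strong solvent passing through a bed holding well under 1 mL, so substantial breakthrough is likely. Nylon can also bind nanogram amounts, although this much methanol and salt should make that loss smaller.

Then I consider the electrospray. My egg sample contains roughly 150 mg of phospholipid, so even 0.1% carryover would outweigh the toxin about 30,000-fold. Appreciable suppression is plausible. Duplicates would share these biases, and blanks would reveal neither.

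Against solvent standards, my readings will probably underestimate the true concentrations, by a factor only spiking can establish, and false non-detects could obscure any clinoptilolite effect. Before the trial, I'd dilute the extract to about 10% methanol and acidify it before loading, add carbon-13-labelled ochratoxin A to each homogenate, and compare blank eggs spiked before and after preparation at 0.1 to 1 µg/kg with solvent standards to establish recovery, suppression and the quantification limit.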